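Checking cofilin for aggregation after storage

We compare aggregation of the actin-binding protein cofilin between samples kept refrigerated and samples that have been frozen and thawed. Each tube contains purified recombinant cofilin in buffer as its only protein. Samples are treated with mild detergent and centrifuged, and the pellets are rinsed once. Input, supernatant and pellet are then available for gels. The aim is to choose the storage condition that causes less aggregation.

1. Consider what can sediment. In tissue extracts, a gently washed pellet can contain actin filaments with functional binding proteins attached, and measuring aggregates then calls for washes that remove actin while sparing a known aggregate. These tubes contain no actin or other partner, so the ordinary pellet assay is appropriate.
2. Keep the gentle rinse. There is no filament-bound pool to strip away, and stronger detergent could dissolve aggregates you want to count.
3. Run matched proportions of input, supernatant and pellet on one gel. Include freshly prepared cofilin processed in the same way, because it shows the background from carryover and handling.
4. Measure the bands within the linear range of the stain and divide pellet by input. Check that pellet and supernatant add up to roughly the input, since protein can be lost on tube walls.
5. Compare the pelleted fraction across independently stored aliquots. Read a larger fraction as more sedimentable aggregate, and choose the condition that leaves the most cofilin in solution.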